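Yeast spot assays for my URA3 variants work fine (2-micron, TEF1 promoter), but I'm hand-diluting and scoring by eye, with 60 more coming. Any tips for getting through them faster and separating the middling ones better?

I would switch to growth curves in 96-well plates and lower the expression, since TEF1 on a 2-micron plasmid makes enough Ura3 to mask partial defects and adds copy number noise.

- Before cloning all 60, test wild type and a few middling variants on a CEN/ARS vector with the native URA3 or a weak CYC1 promoter, maintained with another marker such as LEU2.
- Grow three transformants each with uracil, wash, and inoculate 150 µL of uracil-free medium at OD600 0.02 to 0.05. Read every 15 minutes for 48 hours at 30 °C with shaking.
- Report maximum growth rate relative to wild type on the same plate. Include empty vector, and fill the edge wells with water to limit evaporation.
- If recloning is unattractive, titrate 6-azauracil, whose metabolite inhibits Ura3, to spread out the stronger variants. Try 10 to 200 µg/mL first.
- To separate weak variants from dead ones, use 0.025 to 0.1% 5-FOA with uracil, where more activity means less growth.

Without a reader, make fivefold dilutions with a multichannel, stamp them with a 48-pin replicator, and quantify photographs in ImageJ before the spots saturate.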